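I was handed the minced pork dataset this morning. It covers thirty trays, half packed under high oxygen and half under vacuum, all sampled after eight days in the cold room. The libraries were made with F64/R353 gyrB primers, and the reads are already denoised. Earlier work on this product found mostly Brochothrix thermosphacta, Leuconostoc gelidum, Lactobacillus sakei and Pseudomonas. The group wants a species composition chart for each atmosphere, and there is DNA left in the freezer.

My usual move would be to keep confirmed gyrB reads and discard paralogues, but here that would remove most of the signal from two main species. These primers also amplify parE, which supplies about 80% of Brochothrix reads and 60–90% of Leuconostoc reads. L. sakei would lose only about 30% and Pseudomonas nothing, so both would look too prominent.

I therefore need a reference holding both genes from several genomes per species, trimmed to the amplicon. After assigning against it, I will add each species' gyrB and parE reads and divide by the tray's total for both genes.

Will two genes make the Firmicutes look twice as common? That is my instinctive worry, but the sums do not generally run high, so I will not halve them. I will check that each species' parE fraction stays fairly steady across trays.

The chart will still be semiquantitative, and Brochothrix especially may read low. Support for the approach is limited, so I will run a mock community and check some frozen DNA by species-specific qPCR.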